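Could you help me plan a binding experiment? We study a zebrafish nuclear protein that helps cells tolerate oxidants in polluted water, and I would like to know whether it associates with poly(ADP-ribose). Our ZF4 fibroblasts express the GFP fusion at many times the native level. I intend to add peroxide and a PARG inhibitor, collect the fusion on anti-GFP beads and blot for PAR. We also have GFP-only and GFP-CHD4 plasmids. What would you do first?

Going straight to that blot could make you dismiss a real binder. Excess protective protein may prevent PAR from forming, and a PARG inhibitor cannot save polymer that was never synthesized. CHD6 has this effect in human cells. I cannot say whether your fish protein does, so measure it.

The deciding experiment is a total PAR blot. Give fusion and GFP-only cells 5 µM PARG inhibitor, with and without 1 mM peroxide, for one hour. These doses come from human cells, so confirm that your GFP-only cells respond. If the fusion cells respond similarly, keep your plan. If their induction collapses, provide the polymer yourself.

1. Express the fusion, GFP and the known binder GFP-CHD4 separately, omitting peroxide.
2. Lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT with protease, PARP and PARG inhibitors. Sonicate briefly and clarify.
3. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C. If your protein has another known ligand, make positive control beads with that too.
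4. Quench with 80 µM biotin for 15 minutes and wash twice.
5. Rotate 2 mg of extract with 5 µL of packed beads for two hours at 4°C.
6. Wash up to five times in lysis buffer, elute in hot SDS sample buffer, and blot every input and eluate for GFP.

If your protein associates, it will join CHD4 on the PAR beads and be missing from the biotin beads. GFP should stick to neither. Should CHD4 fail, a negative tells you nothing.

Follow a positive with laser micro-irradiation, where PAR-dependent recruitment should vanish under PARP inhibition and linger under PARG inhibition. You will need purified protein to claim direct binding, because something in the extract could form a bridge.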